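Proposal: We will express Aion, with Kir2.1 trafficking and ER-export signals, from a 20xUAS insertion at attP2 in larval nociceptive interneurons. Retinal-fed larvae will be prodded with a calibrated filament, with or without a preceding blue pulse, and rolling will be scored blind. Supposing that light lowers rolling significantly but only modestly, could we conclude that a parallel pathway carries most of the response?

Review: The inference treats the unlit animal as an intact circuit, although its neurons carry a heavily expressed protein engineered for efficient surface delivery. Whenever installing a switch already costs a cell some function, operating the switch can reveal only what was left.

Here, 20xUAS combined with the trafficking signals is enough for Aion to impair behavior before silencing. The reason is unproven, though dark leak and protein overload are both plausible. A modest drop could therefore mean that important neurons were partly disabled in both groups. Statistical significance would not distinguish that from a minor role, and you might go hunting for a pathway that contributes little.

Please start with Aion in a 5xUAS backbone such as pUAST-attB, which gives sufficient inhibition in these cells. This is no general objection to 20xUAS, where the validated lines remain the starting choice for KCR1. With either opsin, first compare retinal-fed, unlit driver-plus-opsin larvae against driver-only and effector-only controls. Should they differ, rule out stray light and, for Aion, retest after 595 nm closing light. A persistent deficit calls for lower expression. Interpret a modest effect only once the baseline is normal, rolling recovers after closing, and inhibition has been benchmarked against GtACR1 or Kir2.1 under the same driver.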